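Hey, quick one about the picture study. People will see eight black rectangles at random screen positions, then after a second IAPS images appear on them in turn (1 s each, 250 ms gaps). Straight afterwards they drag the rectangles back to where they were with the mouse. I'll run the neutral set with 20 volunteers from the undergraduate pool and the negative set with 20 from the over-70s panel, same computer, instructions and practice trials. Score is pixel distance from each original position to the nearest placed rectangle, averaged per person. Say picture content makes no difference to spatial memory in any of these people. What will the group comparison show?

The negative group will very probably show larger relocation errors, even though the pictures are doing nothing. Everyone seeing negative images is over 70 and everyone seeing neutral ones is an undergraduate, so your comparison is also a comparison of ages.

Would age matter enough here? Almost certainly. Holding eight locations for about ten seconds is demanding, and spatial memory declines substantially by the seventies. Less precise mouse control would add error in the same direction. Identical equipment and practice won't remove those differences, and scoring to the nearest rectangle forgives swaps but still counts imprecise or forgotten positions. With 20 per group, the gap could easily reach significance and look like negative pictures impairing memory.

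I'd give everyone both picture sets in counterbalanced order and compare within people. Alternatively, randomise ten from each pool to each set. Adjusting for age afterwards won't rescue the current design, because age and picture type don't overlap at all.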